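In Arabidopsis roots, the tagged assembly factor RPL24C already glows brightly in the cytosol. Block its release from immature ribosomes and the cytosolic glow fades, although more is retained on those particles. Why it fades is unknown, but the microscope counts free and bound protein together.

I've also been reading about worms at 25°C, whose diet mainly alters early adult mortality. A standard survival test accumulates differences across all ages, letting late deaths erase the early gap. The biology is unrelated, but in both cases an aggregate misrepresents what one of its components is doing.

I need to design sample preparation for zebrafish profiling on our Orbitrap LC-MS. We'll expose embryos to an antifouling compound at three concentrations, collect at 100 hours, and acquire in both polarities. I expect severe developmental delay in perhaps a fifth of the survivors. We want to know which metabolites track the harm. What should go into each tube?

If I fill it with a few dozen larvae, I create an aggregate of my own. The delayed fish correspond to the bound protein or the early deaths, and their normal siblings to everything else being counted. A metabolite halved in the delayed fifth and unchanged in the rest would drop by just a tenth, which I might dismiss. Unlike the worm data, this couldn't be rescued by reweighting afterward.

Nothing in that reading tells me whether one animal is enough material. On a sensitive Q-TOF, one larva can produce as many quality-filtered features as ten, but labs don't all agree, and our instrument is different. I'll compare one, two and ten, freeze-dried and milled in 500 µL of 80% isopropanol, looking at filtered counts and the metabolites we care about. Barring a clear loss, each replicate will be one scored larva, with 8–12 per condition and delayed animals deliberately included. Pooled spare controls will serve only for quality control.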